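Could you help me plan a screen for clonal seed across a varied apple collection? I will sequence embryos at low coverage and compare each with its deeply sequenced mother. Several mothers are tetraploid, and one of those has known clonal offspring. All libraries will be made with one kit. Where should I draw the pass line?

Most people would draw it from the known clones and apply it throughout. However, some tetraploid apples mismatch their own DNA enough to fail such a line, even when other tetraploids prepared with the same kit pass. Their clones would look outcrossed.

Add two low-coverage libraries of every mother, ideally separately extracted, and score them exactly like her embryos. Use the common line wherever these agree with the other mothers' replicates. For a mother with a persistent shortfall, set her own baseline, and confirm her family by cytometry or deeper genotyping, because the relaxed line may still misclassify embryos.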